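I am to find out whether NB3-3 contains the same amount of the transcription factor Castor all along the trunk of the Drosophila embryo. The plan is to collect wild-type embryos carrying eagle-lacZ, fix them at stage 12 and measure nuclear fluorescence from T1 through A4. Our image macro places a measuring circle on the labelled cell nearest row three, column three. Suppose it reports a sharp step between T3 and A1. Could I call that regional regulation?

I couldn't, because the macro switches cells at exactly that boundary. Abdominal hemisegments have four Eagle-positive neuroblasts, and row three, column three is NB3-3. Thoracic hemisegments have five, and that position belongs to the extra cell. NB3-3 is one place further from the midline. A step in Castor might simply be a difference between two stem cells with different progeny. Since both express Eagle, better reporter images won't settle which is which. Msh will, because the extra cell has it and NB3-3 lacks it in both regions.

Here is what I need to do.

1. I will stain for the reporter, Msh and Deadpan alongside Castor. Deadpan will stop me from measuring a daughter cell as a neuroblast.
2. I will keep to stage 12, when all the neuroblasts have formed. The thoracic count drops later because NB6-4 and NB7-3 die before embryogenesis ends.
3. In each hemisegment, I will first set aside those two rear cells. Abdominal NB6-4 is a glial precursor, but it still counts among the four.
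4. Among the remaining Eagle-positive neuroblasts, I will mark the Msh-negative one as NB3-3.
5. In T1 to T3, I will mark the Eagle-positive, Msh-positive neuroblast immediately medial to it as the extra cell. NB2-4 has the same two markers, so I must check the side: NB2-4 is lateral to NB3-3 in both regions.
6. I will log the extra cell as NB3-4 with its markers written beside it, since that name is provisional and means something else on some maps.

I should also audit the macro by looking at Msh inside its T3 and A1 circles in the same embryo. If only the T3 circle holds an Msh-positive cell, it is matching different cells. For the Castor comparison, I will place the circles on the neuroblasts marked in step 4.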